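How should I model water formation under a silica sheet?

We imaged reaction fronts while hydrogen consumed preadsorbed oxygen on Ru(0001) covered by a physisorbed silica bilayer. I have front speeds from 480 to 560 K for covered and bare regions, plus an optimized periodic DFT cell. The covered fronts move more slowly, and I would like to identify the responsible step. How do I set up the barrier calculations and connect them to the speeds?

Best answer: Compute the whole pathway twice, because you don't know the sheet's registry, meaning its lateral position over the metal. Registry can shift an individual barrier by about 0.7 eV.

Freezing the silica prevents it from lifting over adsorbates and probably exaggerates repulsion. Freeing it lets the entire periodic sheet slide to suit each intermediate, which a real sheet anchored over unreacted surface may not do. Pinning it laterally forbids sliding that might be real. Use the last two as limits.

1. Build every state from your optimized cell, always relaxing the adsorbates and upper ruthenium layers.
2. For one series, fix x and y of every film atom at their starting values and leave z free. For the other, free all film coordinates and record the sliding.
3. Run nudged elastic bands within each series and on bare ruthenium. Never mix energies between series. Use low oxygen coverage for hydrogen dissociation and intermediate coverage for water formation.
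4. Include hydrogen entry and water escape through both silica layers, since endpoint energies miss those barriers. For hydrogen adsorption and desorption, the highest point along the path is the transition state.
5. Convert free energy barriers with k = (k_BT/h) exp(−ΔG‡/k_BT), adding the appropriate site area and pressure factors. Solve a separate kinetic model for each series.
6. Scale each step's forward and reverse constants together, preserving equilibrium, and watch the front speed. Check for trapped water by estimating its coverage as formation rate per site divided by escape constant.
7. Compare speeds and apparent activation energies with your data. Trust what both series share and report the rest as ranges.

Don't stop at the barriers. At low pressure, hydrogen entry can control the front while a strongly shifted water barrier has no effect. Absolute rates may be off by orders of magnitude, so your measurements may not distinguish the treatments.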